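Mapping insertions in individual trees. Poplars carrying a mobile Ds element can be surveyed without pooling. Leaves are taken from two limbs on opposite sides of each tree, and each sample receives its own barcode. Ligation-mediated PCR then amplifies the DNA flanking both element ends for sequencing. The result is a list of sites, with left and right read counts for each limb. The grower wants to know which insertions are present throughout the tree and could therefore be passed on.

Add the left and right counts, normalize for library size, and accept sites exceeding background in both limbs. Estimate background from unrelated trees. Sites confined to one limb are probably somatic.

Demanding both junctions or a standard abundance loses true insertions, because small differences in junction efficiency multiply through PCR until one end may disappear. Each junction nevertheless amplifies reproducibly, so a faint, one-ended site found in both limbs qualifies. Two extracts of one leaf would not exclude a sector. Measure end bias for your protocol, and confirm transmission in offspring.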